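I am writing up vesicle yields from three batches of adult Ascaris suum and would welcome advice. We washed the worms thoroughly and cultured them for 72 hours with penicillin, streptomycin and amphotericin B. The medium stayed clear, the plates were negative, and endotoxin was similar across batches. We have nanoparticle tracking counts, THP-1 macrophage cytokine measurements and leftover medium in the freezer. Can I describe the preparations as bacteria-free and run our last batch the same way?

Clear medium and negative plates arise both from clean cultures and from cultures carrying mycoplasma. It can come in with gut worms, persist through washing and your three drugs, and accompany vesicles into the counter and the cell assay. Having no lipopolysaccharide, it leaves endotoxin readings unchanged.

For the existing batches, report mycoplasma status as unknown and run PCR on the frozen medium. Repeat any positive batch, because its counts and cytokines cannot be corrected afterwards.

For the next batch, use ciprofloxacin throughout. Supplement 0.9% saline with 10 µg/mL of it, plus 200 U/mL penicillin, 200 µg/mL streptomycin and 1.25 µg/mL amphotericin B. Move the worms through four fresh 15-minute soaks and three fresh one-hour soaks at 37 °C. Their serum-free RPMI, changed daily, should carry 5 µg/mL ciprofloxacin and half the wash dose of the others. Require a negative mycoplasma test and a negative plate from each day before pooling.

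This regimen has not been widely validated, so compare motility and vesicle activity with and without ciprofloxacin before combining old and new data.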